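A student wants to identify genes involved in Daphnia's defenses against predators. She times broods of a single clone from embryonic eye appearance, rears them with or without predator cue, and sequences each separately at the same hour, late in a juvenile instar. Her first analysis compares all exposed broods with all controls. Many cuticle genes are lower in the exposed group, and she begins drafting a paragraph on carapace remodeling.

**1. What else could explain her result?**

The exposed broods may be less far along toward their next molt. Even carefully timed broods can occupy different sub-stages, with larger expression differences than the cue produces. An uneven mix makes premolt genes look switched off, and extra replication cannot cure a consistent lag. Whether cue actually causes delay remains unproven.

**2. How can she find out?**

She should read kkv and nvd1 from every library. Both go from low in postmolt, through intermediate, to high in premolt. Marking their levels on a PCA of roughly 500 highly variable genes lets her label any clusters and count exposed and control broods in each.

**3. How should she reanalyze if there is a split?**

She should restrict comparisons to sub-stages containing replicates of both treatments and disclose omitted broods. She then scores phase as the first principal component of the variance-stabilized marker counts, confirms that treatments overlap, and applies a likelihood-ratio test to `~ phase + treatment` versus `~ phase`. Cuticle genes stay in, because many also respond to cue.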